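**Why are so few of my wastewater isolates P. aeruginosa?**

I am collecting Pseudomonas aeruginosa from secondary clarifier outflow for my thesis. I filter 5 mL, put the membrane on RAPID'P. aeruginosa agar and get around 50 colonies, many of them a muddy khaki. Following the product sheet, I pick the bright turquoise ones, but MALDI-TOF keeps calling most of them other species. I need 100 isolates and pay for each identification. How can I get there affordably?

**Best answer**

You are probably leaving your isolates on the filter. Those khaki colonies are good candidates, because most P. aeruginosa from effluent look partly brown on this agar. Only a small minority of the clean blue or green ones are the real thing.

Take anything blue, green, brown or in between, from membranes with 10–80 colonies. Then, before paying for identification, divide fresh RAPID'P. aeruginosa plates into eight sectors and streak one pick directly into each. Give them 21 ± 3 hours at 41.5 °C and discard any that do not come back in one of those colours.

Using the same medium twice sounds pointless, but growing on a membrane does not prove that an organism can grow on the agar itself. The reason is unsettled. Roughly a quarter of your sectors should stay empty, at almost no cost in true isolates, and about nine in ten keepers should be correct.

For 100 isolates, start with 150 picks on 19 plates, and still run MALDI-TOF on the keepers. The evidence covers few treatment plants, so let your first batch correct that ratio.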